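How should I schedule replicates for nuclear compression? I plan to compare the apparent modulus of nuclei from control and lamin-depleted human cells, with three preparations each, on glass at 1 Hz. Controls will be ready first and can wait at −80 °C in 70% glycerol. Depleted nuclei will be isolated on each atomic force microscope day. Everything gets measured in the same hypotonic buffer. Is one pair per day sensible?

Best answer: Look at how each group reaches the instrument, because only one takes a detour through storage. Samples in identical final conditions can still carry the marks of different pasts, and when those pasts line up with your groups, replication just repeats the bias.

Here the controls carry the mark. Nuclei frozen in 70% glycerol can remain about 25% narrower and 33% lower after dilution. The evidence comes from one line, and nobody knows the mechanism. Smaller nuclei also tend to read stiffer, and extrapolating that trend suggests that your control modulus could double. You might credit lamin depletion with softening that it never caused.

One pair per day is fine, provided both members share a storage history. Either stagger the cultures so that both are fresh, or freeze both for equal times and measure at the same delay after thawing. Match indentation as well as frequency, calculate each modulus from that nucleus's own width and height, and plot modulus against size. If you freeze, reserve an extra session to compare at least 20 fresh and 20 thawed nuclei from one split preparation.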